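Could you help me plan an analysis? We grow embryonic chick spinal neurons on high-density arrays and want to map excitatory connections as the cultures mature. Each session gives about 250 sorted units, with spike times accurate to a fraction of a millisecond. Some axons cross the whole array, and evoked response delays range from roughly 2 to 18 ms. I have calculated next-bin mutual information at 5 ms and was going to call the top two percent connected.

Separate the high-scoring pairs by correlation sign, taking that sign at each pair's own lag. Mutual information also rewards a spike followed by reliable silence, so your top two percent may contain many anticorrelated, mostly unconnected pairs. Where these are plentiful, excluding them can yield several times more connections at the same precision.

Your delays span several bins, however, so real synapses could look negative at your present lag. Rebin at about 1 ms, scan to a little beyond 18 ms, and locate each cross-correlation peak. There, recompute the score and count the four source and target states, with 1 meaning a spike. Keep pairs for which n11·n00 exceeds n10·n01. Report the fraction of the tail rejected, without calling it inhibitory.

Afterward, for a smaller gain, power-transform the scores to minimize skew and regress out background, the source's mean outgoing score times the target's mean incoming score, excluding that pair.

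Lag scanning is untested with this signed, corrected score. Simulate cultures with your delays, set the cutoff at your required precision, and treat survivors as candidates.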